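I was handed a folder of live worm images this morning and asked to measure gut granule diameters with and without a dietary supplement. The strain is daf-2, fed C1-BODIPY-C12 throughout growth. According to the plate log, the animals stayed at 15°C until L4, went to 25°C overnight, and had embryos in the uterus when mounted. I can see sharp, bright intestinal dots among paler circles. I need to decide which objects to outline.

Seeing daf-2 and 25°C together makes me check the stage, because what this dye highlights depends on it. Had these worms been warmed from L1 and imaged as fresh dauers, I would expect the bright objects to be mostly lipid droplets. I would then want matched glo-4 animals, which lack gut granules, to see whether the pattern survived.

But these were warmed at L4, after the dauer decision, and they contain embryos. They are adults. The genotype alone gives me no reason to use the dauer interpretation, so I will take the brightest dots as presumptive gut granules in the ordinary way.

I will choose a threshold on the untreated animals that separates the sharp dots from the pale circles, then hold it fixed for both groups. After checking that exposures match and the dots are not saturated, I will measure diameters in the same stretch of intestine and calculate one median per worm. My summary will compare the two diets and specify that these were live adults labelled by feeding.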